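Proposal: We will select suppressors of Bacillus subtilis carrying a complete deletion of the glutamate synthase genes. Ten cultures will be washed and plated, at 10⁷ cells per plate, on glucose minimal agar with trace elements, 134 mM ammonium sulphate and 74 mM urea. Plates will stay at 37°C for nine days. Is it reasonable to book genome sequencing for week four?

Review: The usual fear is wasting sequencing on revertants, but a complete deletion cannot revert.

The schedule also rests on a single substrate concentration. Where that has been set for an efficient pathway, a weak replacement may never show itself. This strain gives empty plates on standard agar with 25 mM ammonium sulphate, probably because its aspartase bypass needs much more, and that would leave nothing to sequence.

The proposed agar, though, already holds over five times that amount, plus urea. These are conditions under which this very mutant readily yields suppressors, so no preliminary titration is needed.

Book the slot. Pick early colonies around day three and later ones through day nine, which leaves ample time to purify the isolates and prepare DNA.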